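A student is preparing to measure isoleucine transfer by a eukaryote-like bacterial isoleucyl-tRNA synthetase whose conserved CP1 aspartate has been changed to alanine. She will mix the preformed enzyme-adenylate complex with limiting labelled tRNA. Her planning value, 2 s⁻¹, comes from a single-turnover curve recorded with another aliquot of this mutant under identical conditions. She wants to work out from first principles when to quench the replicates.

When binding is fast, each bound tRNA has a constant probability per unit time of being charged. The uncharged fraction u therefore obeys du/dt = −ku, which gives u = exp(−kt). Adding background and amplitude gives the signal, y = y₀ + A(1 − exp(−kt)).

The signal's sensitivity to k is At exp(−kt), which peaks at t = 1/k. Useful samples thus lie within a few half-lives, where t½ = 0.693/k.

A schedule can fall too early when k is borrowed from the wild type, because this editing-site substitution can slow transfer severalfold. Her value came from the mutant itself and already includes any slowing. She should use it as it stands.

With t½ near 350 ms, sampling at 0.25, 0.5, 1, 2 and 4 half-lives means quenching at about 90, 170, 350, 690 and 1,400 ms. A blank defines y₀, and a 5 s endpoint defines the plateau. She can then fit the exponential and test the fast-binding assumption by confirming that twice as much enzyme gives the same k.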